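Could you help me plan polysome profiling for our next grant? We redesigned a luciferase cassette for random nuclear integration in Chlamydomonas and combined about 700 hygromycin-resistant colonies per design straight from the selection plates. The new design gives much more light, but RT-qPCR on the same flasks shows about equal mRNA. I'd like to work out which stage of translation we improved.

First establish whether the mRNA really is equal. Pools like yours are often mostly non-expressers, which can flatten RT-qPCR differences while luciferase still reveals them.

Assay luciferase in about 160 clones from each design. If positives are scarce, confirm the top five of each and measure their mRNA, recording the fraction expressing as a separate result. This masking is sparsely documented and may not occur in every lab, so compare both old and new samples with parental and no-reverse-transcriptase controls. Pursue polysomes if well-measured mRNA still cannot explain those clones' activity.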